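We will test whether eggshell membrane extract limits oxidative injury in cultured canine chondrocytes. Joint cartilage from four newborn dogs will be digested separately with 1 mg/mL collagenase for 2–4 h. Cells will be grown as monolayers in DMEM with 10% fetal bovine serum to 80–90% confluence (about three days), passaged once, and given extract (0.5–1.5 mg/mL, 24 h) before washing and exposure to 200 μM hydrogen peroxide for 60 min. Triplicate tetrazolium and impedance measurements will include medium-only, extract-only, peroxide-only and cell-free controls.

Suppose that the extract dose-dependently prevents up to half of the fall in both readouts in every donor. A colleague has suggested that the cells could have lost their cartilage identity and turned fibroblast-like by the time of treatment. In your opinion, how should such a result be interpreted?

Your colleague is describing a real process. Collagenase strips away the matrix that supports chondrocyte identity, and spreading on plastic in serum gradually lowers collagen II and aggrecan while raising collagen I. To undermine your conclusion, however, most cells would need to have become substantially fibroblast-like. That usually takes several passages and a few weeks. After a short digestion, three days of growth and one passage, I would expect some early drift in cells that are still recognisably chondrocytes. The drift is also shared by all treatment groups, so it would not itself create a dose response.

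I also considered whether the extract could act on the assay chemistry. Its thiols might reduce tetrazolium or consume peroxide, and its proteins might coat the plastic or electrodes. But you wash before the challenge, and a residual film is unlikely to neutralise much of 200 μM peroxide. Your cell-free and extract-only controls address direct signals, and dye reduction would not explain the impedance result. Serum and any pyruvate in the DMEM also consume peroxide, but they do so equally across groups.

Finally, the extract could act as a nutrient or attachment factor, leaving more cells to raise both readouts and share the peroxide dose. It would need a sizeable effect within 24 hours, in medium already containing 10% serum, to mimic a halving of the injury. That seems unlikely, and it would show in your extract-only wells, against which you can express the loss.

I would interpret the result as it appears: extract pretreatment gives partial, dose-dependent protection against acute peroxide injury in early-passage neonatal canine chondrocytes, consistently across four donors. Collagen II or SOX9 staining would document their identity, but the interpretation need not wait for it. The mechanism, and any benefit in adult or arthritic joints, remain separate questions.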